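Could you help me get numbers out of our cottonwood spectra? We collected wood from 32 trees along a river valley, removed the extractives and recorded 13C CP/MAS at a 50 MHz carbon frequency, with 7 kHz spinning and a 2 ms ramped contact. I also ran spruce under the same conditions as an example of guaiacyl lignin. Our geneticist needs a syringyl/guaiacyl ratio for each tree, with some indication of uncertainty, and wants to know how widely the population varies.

Fit all 32 spectra with one shared set of peaks, allowing only the amplitudes to differ between trees. This matters more than any other choice. If you instead scaled the spruce to the 148 ppm shoulder and subtracted it, the trees would stay in roughly the right order, but S/G would fall by about half and your geneticist would see too narrow a range. Spruce has its own shoulder near 153 ppm, which probably takes real S signal away with it. Fitted ratios come much closer to HSQC NMR and pyrolysis mass spectrometry.

1. Place a peak near 153 ppm for S carbons 3 and 5, and peaks near 148.5 and 146.5 ppm for G carbons 3 and 4. Add any neighbors that reach into your window.

2. Start with pseudo-Voigt lines that are 90% Gaussian and 10% Lorentzian. Starting values matter, so take positions and widths from two-dimensional carbon correlation spectra of 13C-enriched wood if you can. Estimating widths from your spruce and your most S-rich tree is a reasonable but untested fallback.

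3. Refine the model on one typical tree. Keep positions within about 0.1 ppm of established values, and let widths and shapes change only slightly.

4. Freeze positions, widths and shapes, and fit the amplitudes for every tree.

5. Use the areas to calculate S/G = A(153) / [A(148.5) + A(146.5)]. Both units supply two carbons, so you need no correction.

6. Run everything about seven times from different starts, taking the Gaussian fraction from 90% to 10%. Report each mean and standard deviation. Expect a deviation of about 0.1–0.2, which reflects fitting sensitivity rather than accuracy.

Your acquisition settings make equal S and G cross-polarization a reasonable assumption. Still, other labs have had mixed results, so inspect the residuals for your highest and lowest ratios and send several samples for HSQC. Agreement is only supportive, since HSQC is itself semi-quantitative.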